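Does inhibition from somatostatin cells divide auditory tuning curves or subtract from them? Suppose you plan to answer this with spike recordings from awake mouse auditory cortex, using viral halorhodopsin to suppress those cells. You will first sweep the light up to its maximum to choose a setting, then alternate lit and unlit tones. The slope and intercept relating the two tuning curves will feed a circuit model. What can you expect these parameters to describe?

The usual fit of lit against unlit responses assumes that calibration left the cortex unchanged, but cannot test that assumption.

Write the response to frequency f as R(f, L, S), where L is light and S is cortical state. Your model needs a and b in the original state, S0:

R(f, on, S0) = a × R(f, off, S0) + b.

Calibration leaves state S1, so you actually fit:

R(f, on, S1) = a′ × R(f, off, S1) + b′.

S0 appears nowhere in this fit, however many trials you alternate. Your parameters describe S1, which matters because strong halorhodopsin silencing here can eliminate sound responses and leave persistent bursting. Only one lab's unquantified observation supports this, and findings vary between labs, so measure:

D = R(f, off, S1) − R(f, off, S0).

The second term requires recording before any light. Do that, then start dim and stop when spontaneous firing first clearly rises, since brightness alone does not measure suppression. Evaluate D, along with changes in light-off firing and burstiness, after calibration and at the end. Pass the parameters to your model only if none shows a persistent shift.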